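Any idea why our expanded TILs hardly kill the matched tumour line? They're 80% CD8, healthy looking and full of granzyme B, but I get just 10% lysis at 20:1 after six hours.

My best bet is that few of your TILs recognise the tumour. Bystanders often take over during expansion, and granzyme B says nothing about specificity. The next candidates are poor HLA class I expression on the line, tumour resistance to killing, and TILs that secrete poorly.

One experiment should separate these. Coculture at 1:1 with untreated tumour and tumour pretreated with IFN-gamma (about 20 ng/ml for 48 hours, then washed), with and without the class I blocker W6/32. Read CD107a at five hours and CD137 at 24, including TILs alone, and stain the tumour for class I. Alongside, test killing of P815 cells with 1 µg/ml OKT3.

If they kill P815 but only a few percent respond to tumour, sort the CD137-positive cells and re-expand them. If class I is low and IFN-gamma restores recognition, pretreat routinely. If it stays absent, suspect B2M loss and try an earlier passage. Strong degranulation with little lysis suggests resistant or slowly dying targets, so extend to 24 to 48 hours and count survivors, including detached cells. If even P815 survive, rest the TILs for two days in low IL-2 and retest.

Should nothing respond to the line, try younger TIL cultures against fresh tumour digest, since the line may have lost antigens.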